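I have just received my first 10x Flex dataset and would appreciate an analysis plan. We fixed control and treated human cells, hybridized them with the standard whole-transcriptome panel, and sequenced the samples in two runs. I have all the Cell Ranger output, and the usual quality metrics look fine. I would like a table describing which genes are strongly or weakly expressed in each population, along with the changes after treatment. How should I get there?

Look beneath the gene totals before you call anything strong or weak. Flex adds together about three probe pairs for most genes, and these can differ in yield by more than a hundredfold. Often one or two carry the gene, even an abundant one. At equal RNA abundance, a gene with one working probe could therefore read about threefold lower than a gene with three.

1. Load the raw probe-by-barcode matrix and keep only barcodes called as cells.
2. Calculate each probe's mean across those cells, counting zeros. Combine control and treated cells so that neither is favored.
3. Within each gene, calculate r = probe mean / highest probe mean. This is the most revealing step. For a plot of contributions, divide by the sum of the gene's probe means instead.
4. Make a filtered version that omits probes with r below 0.2. The cutoff is a rule of thumb, so plot r and repeat with 0.1 and 0.3. Distrust ratios for barely detected genes.
5. Count the survivors. Losing roughly a third would be unsurprising, although that expectation rests on little evidence and is no target. Apply one list to both runs to avoid creating a batch effect.
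6. For important genes, check that the leading probe marks the expected cells, since it could be off-target. Make sure that no rejected probe is informative in a rare population.
7. In each cell, divide the sum of a gene's retained probe counts by the number retained, and then normalize. Dividing by all designed probes would leave the bias in place.

Build your table from both these values and the default sums, and flag disagreements. Filtering and averaging has not been shown to be more accurate, and neither version measures absolute abundance.

For the treatment tests, use the sums. Constant probe efficiency largely cancels when a gene is compared with itself, and count models need integers.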